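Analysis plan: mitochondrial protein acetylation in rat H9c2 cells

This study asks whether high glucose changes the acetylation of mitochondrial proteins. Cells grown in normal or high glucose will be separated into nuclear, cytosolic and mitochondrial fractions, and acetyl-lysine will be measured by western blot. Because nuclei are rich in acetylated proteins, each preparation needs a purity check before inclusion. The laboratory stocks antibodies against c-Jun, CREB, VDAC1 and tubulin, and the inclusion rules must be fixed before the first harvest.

Nuclear carryover will be judged by histone H3, for which an antibody will be purchased. Neither stocked transcription factor is suitable. Both c-Jun and its relative Jun-D occupy mitochondria as well as nuclei in some human cells, and CREB has also been reported there. Using their bands could exclude clean samples or prompt spins that only reduce yield. Whether c-Jun behaves this way in H9c2 cells is uncertain, so inclusion will not depend on it.

1. Cells will be homogenized gently on ice and centrifuged at 720 × g for 7 minutes. The pellet will be kept as the nuclear fraction.
2. The upper 70% of the supernatant will be centrifuged at 10,000 × g for 12 minutes to separate mitochondria from crude cytosol.
3. Each lane will receive 20 µg of protein. To retain H3, which migrates near 17 kDa, the dye front will stay on the gel and a 0.2 µm membrane will be used.
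4. Blots will be probed for H3, VDAC1 and tubulin. Any blot lacking strong H3 in its nuclear lane will be repeated.
5. A preparation will be included if its mitochondrial lane shows VDAC1 enrichment, faint tubulin and no more than barely visible H3 on a long exposure.
6. Preparations with distinct H3 will receive another low-speed spin or be remade with milder homogenization, and will then be retested.

A c-Jun band will not exclude a preparation that meets these rules. No subtraction or percentage threshold will be applied to it, because its normal mitochondrial share is unknown. Any replacement marker must first be validated alongside H3 in these cells under both glucose conditions.

These markers do not detect endoplasmic reticulum or other organelles in the pellet. Results will therefore be reported for mitochondria-enriched fractions, and assigning an individual protein to mitochondria will require independent evidence.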